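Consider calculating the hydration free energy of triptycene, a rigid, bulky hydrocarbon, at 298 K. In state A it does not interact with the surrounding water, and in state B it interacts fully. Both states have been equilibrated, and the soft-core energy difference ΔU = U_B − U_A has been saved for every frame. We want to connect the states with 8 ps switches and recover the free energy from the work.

Most people would first try U = (1−λ)U_A + λU_B, for which the work is the integral of ΔU over λ. Insertion starts with water inside the solute, making ΔU large. If that water leaves late, ΔU stays above its equilibrium value and the excess accumulates as dissipation. B's forces have weight λ however far the water lags.

We therefore want a weight that rises when ΔU exceeds a target E. Multiplying the odds λ/(1−λ) by exp(−sβ(ΔU−E)), with β = 1/kT, gives

λ_eff = λ/[λ + (1−λ)exp(sβ(ΔU−E))].

This rises with ΔU only if s is negative. Lingering water then strengthens the very forces that remove it. Integrating the weight over ΔU yields the enveloping distribution sampling potential, still built from soft-core energies:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

The target should cross the same range as ΔU. Calculate the mean μ and standard deviation σ in each end state, using the switches' energy definitions and confirming that singular overlaps do not dominate. Then take E = (1−λ)μ_A + λμ_B.

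To make the feedback comparable between solutes, divide by that range, including its fluctuations:

s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

The starting choice α = −10 is empirical. As α approaches zero, linear mixing returns, while very negative values confine ΔU too tightly.

Now vary λ linearly in both directions. Since E also moves, the work integrand is the derivative of U with respect to λ at fixed E, minus λ_eff(μ_B−μ_A). The path ends at U_B − E(1), so the hydration free energy is the A-to-B Bennett acceptance ratio estimate plus E(1).

This argument does not fix the size of the gain, and molecular evidence rests on a single force field. Tune α by comparing (⟨W_forward⟩ + ⟨W_backward⟩)/2 with a linear trial run. Check that the forward and backward curves of ΔU and nearest water distance against λ move closer, and extend the switches if forward and negated backward work scarcely overlap.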